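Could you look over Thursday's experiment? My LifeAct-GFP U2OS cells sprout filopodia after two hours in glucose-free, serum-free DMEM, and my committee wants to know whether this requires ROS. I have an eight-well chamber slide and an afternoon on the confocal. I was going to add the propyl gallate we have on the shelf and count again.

Make your main comparison starvation with and without 60 µg/mL catalase, which destroys H₂O₂ outside cells. Expect 20 µM propyl gallate to raise starved counts, probably because its superoxide dismutase-like activity supplies extra H₂O₂, the actual signal. Used alone, it could make you dismiss ROS wrongly.

Also compare fed wells with and without 0.2 mM H₂O₂ for two hours, and starved gallate wells with and without catalase, matching ethanol. Peroxide mediation is supported if H₂O₂ induces filopodia and catalase suppresses both induction and enhancement. The evidence is slim, so repeat on independent cultures.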